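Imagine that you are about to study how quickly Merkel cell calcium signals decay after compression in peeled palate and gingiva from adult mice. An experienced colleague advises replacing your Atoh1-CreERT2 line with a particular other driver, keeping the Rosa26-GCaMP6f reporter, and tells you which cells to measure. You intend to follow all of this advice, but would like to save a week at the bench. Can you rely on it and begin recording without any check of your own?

You can rely on the recommended driver, VGLUT3-Cre, but you should still verify your cross.

A cell enters your recording because it makes GCaMP6f. If m labeled cells are Merkel cells and n are not, the purity is p = m/(m + n). Selecting responders cannot guarantee purity, because non-Merkel cells also react to compression.

Atoh1-CreERT2 gives a purity near 0.1 by area in these tissues. VGLUT3-Cre brings it close to 1 in palate and in gingival clusters, but only to about 0.25 among scattered gingival cells. If a fraction s of your gingival sample is scattered, then

p ≈ (1 − s) + 0.25s = 1 − 0.75s.

Admitting one scattered cell in five would thus lower p to 0.85 at best. Purity depends on your selection as well as your mice, and calcium traces cannot measure it.

Spend the week staining whole mounts for GFP and the Merkel marker keratin 8. Calculate double-positive cells divided by GFP-positive cells separately for palate, gingival clusters and scattered cells. Then measure decay in individual palatal and clustered gingival cells, once each of those two groups reaches about 0.9.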